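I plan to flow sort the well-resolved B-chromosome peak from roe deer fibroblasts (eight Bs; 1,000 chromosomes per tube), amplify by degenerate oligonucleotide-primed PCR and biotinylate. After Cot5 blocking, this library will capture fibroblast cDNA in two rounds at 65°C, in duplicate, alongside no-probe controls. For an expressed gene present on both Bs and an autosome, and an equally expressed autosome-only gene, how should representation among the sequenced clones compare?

Your capture depends on whether a gene's sequence survives into the probe and remains free to hybridise. Sorting dyes, laser exposure and degenerate priming can all leave coverage uneven. However, 1,000 chromosomes supply many independent templates, and a cDNA needs only part of its sequence represented to be caught. This should change the degree of enrichment more often than abolish it. Ordinary biotin labelling leaves hybridisation at 65°C workable.

The Cot5 DNA could also block a gene amplified on the Bs. But that fraction is dominated by highly repeated sequences, and even a few copies on each of eight Bs amount to only tens per cell. The gene would probably need hundreds of copies or more to be seriously suppressed.

Finally, autosome-only cDNAs can come through by sticking to the beads, pairing through incompletely blocked repeats, or meeting autosomal fragments in the sort. Your no-probe controls reveal only the first route. Still, a well-resolved peak and repeat blocking should keep the others modest, and two rounds compound the advantage of a true target.

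You should therefore see the gene shared by the Bs and an autosome strongly overrepresented, recurring in both duplicates, while the autosome-only gene is rare or absent. The ratio reflects capture efficiency, so it needn't match gene dosage. The probe will also catch transcripts from the autosomal copy, so enrichment indicates that the sequence is on the Bs, while showing that the B copies are transcribed requires B-specific sequence variants.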